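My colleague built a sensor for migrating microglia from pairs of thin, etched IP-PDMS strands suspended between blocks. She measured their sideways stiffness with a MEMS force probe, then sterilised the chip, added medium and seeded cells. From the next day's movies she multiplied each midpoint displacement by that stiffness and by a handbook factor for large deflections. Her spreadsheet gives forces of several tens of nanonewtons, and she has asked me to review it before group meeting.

The forces are probably much too high, chiefly because the probe measurement came before the medium. Merely submerging strands like these can leave them with about a sixth of their stiffness. The incubator is a minor concern, as warmth and two days of culture do little beyond that.

The handbook factor should also go. It assumes an untensioned beam, yet such strands can be three to eight times stiffer in liquid than models without prestress suggest. Shrinkage may leave them taut, though that remains unproven, and where tension dominates the factor overstates stiffening. Switching to a purely calculated stiffness would instead make the forces too small.

For the meeting, she should remove the factor, divide by six and present the values as provisional. Six may not be the right number for her design, so I recommend the following before publication.

1. She should print matching strands beside a substrate edge and turn the substrate through 90°, letting an AFM in liquid load them across their narrow dimension.
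2. She needs a calibrated tipless lever with a spring constant, k_c, between one third and three times the anticipated wet stiffness.
3. Slow submerged ramps on bare substrate and at a strand's midpoint will give S, the rigid slope over the strand slope. With lever tilt θ, the stiffness is k = k_c/[(S − 1)cos²θ].
4. She should repeat this in warm medium across her imaging period, reaching the largest displacement in her movies. If the response curves, she should read forces directly from it.
5. Otherwise, F = kδ converts her live midpoint displacements. Cells gripping near a block require the greater stiffness at that position, and fixed samples should be avoided because they can warp.
6. She should discard strands shared by several cells or remaining bent after release.

Her existing movies can all be reanalysed this way.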